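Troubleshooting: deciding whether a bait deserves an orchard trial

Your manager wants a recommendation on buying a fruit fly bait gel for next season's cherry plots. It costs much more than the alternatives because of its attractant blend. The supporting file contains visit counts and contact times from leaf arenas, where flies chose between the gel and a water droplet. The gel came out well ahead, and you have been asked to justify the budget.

The only comparator was water, so the expensive blend may be getting credit that any gel would earn. Flies sometimes visit and stay on plain agar about as much as on bait.

Before committing money, request arenas pairing the product with an equal volume of additive-free agar that lasts the whole recording. Request agar against water too, since evidence for the blank's appeal is narrow and needs checking locally. If the confidence interval for the product-to-agar ratio includes one, added attraction remains unproven. A clear advantage supports an orchard trial without guaranteeing field performance.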